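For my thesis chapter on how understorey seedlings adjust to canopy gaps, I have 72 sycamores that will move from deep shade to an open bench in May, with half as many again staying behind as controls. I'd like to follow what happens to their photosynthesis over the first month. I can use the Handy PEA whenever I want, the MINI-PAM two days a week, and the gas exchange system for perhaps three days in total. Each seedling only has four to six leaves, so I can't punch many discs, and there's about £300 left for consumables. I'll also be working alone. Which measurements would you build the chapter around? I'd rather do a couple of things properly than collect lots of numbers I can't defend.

I'd build it around photoinhibition and recovery, supported by gas exchange to show whether photosynthetic capacity rises.

- Measure predawn Fv/Fm with the Handy PEA on all 108 seedlings before transfer and on days 1, 2, 4, 7, 14, 21 and 28. Reuse one tagged leaf, keeping Fo and Fm too. If predawn is impractical, clip for 30 minutes at a fixed morning hour.
- Measure light-saturated assimilation on the same ten seedlings per treatment before transfer and around days 7 and 28, checking that 1,200 µmol/m²/s saturates.

Add weekly MINI-PAM measurements only if photoprotection is central to your argument or gas exchange falls through. Track newly formed leaves separately, since they may acclimate better, and save discs for final leaf mass per area. Log light and water generously, because drought would confound everything.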